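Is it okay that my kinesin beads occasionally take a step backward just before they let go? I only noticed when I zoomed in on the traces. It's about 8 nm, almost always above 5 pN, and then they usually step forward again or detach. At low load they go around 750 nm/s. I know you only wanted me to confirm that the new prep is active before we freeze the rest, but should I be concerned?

Yes, that's normal kinesin behaviour, and there's no cause for concern. As the load approaches stall, typically 5 to 7 pN, forward stepping slows and occasional 8 nm backsteps become more noticeable. Detachment also becomes more likely under load, which is why you see the two together.

Your prep looks healthy. It runs at about 750 nm/s at low load, takes steps of the right size and pulls beyond 5 pN, all as expected for kinesin-1 at room temperature. That answers the activity question, so go ahead and freeze the rest today rather than leaving it on ice.

Make single-use aliquots of around 5 to 10 µL in your usual storage buffer with cryoprotectant, commonly 10 to 20% sucrose or glycerol. Snap-freeze them in liquid nitrogen and store them at −80 °C. Save a few of these traces along with the motor dilution, ATP concentration and temperature, then run one thawed aliquot under the same conditions. A similar speed and fraction of moving beads will tell you it survived freezing.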